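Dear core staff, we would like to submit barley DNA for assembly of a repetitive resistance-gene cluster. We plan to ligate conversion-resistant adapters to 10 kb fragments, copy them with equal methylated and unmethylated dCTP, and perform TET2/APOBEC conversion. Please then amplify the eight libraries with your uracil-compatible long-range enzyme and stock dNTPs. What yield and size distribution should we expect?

We cannot promise a yield, because your request combines great template length with wholesale alteration of the bases. That combination can defeat normal amplification conditions. The cause is unresolved, and experience comes from a targeted human region, so for a plant library this is a suspicion that needs checking.

If it applies, you would receive little 10 kb material. Any shorter fragments that did amplify could give a respectable concentration while lacking the span needed to cross your repeats.

We suggest including 5-methyl-dCTP in our PCR, in addition to your copying reaction. It can rescue long converted human templates, and since it still pairs with G, your marks would be retained. Please send one library first. After confirming that our enzyme accepts the analogue, we will compare stock dNTPs with a mix containing 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each other nucleotide. We will examine sizes at intervals from 15 to 30 cycles. If the benefit carries over, the supplemented reaction should show more product near 10 kb, and we will process the rest that way, using the fewest cycles that give enough.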